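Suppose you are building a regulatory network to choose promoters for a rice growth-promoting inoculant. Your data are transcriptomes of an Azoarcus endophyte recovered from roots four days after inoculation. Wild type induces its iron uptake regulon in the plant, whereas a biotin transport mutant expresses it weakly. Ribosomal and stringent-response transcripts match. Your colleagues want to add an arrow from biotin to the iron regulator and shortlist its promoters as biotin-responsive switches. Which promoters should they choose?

RNA-seq measures relative abundance, so cells can look normal in those housekeeping and stress transcripts after they have stopped inducing genes. Your arrow, and every promoter chosen from it, could therefore reflect quiescence. The evidence comes from one species in macrophages, so test it here. Induce an unrelated fluorescent reporter inside roots, soon after entry and on day four, with vehicle controls and viable counts. Compare the fraction of all cells responding with wild type at each time. If viable mutants alone lose their response, withhold the arrow. If they keep it, investigate the link before choosing promoters.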